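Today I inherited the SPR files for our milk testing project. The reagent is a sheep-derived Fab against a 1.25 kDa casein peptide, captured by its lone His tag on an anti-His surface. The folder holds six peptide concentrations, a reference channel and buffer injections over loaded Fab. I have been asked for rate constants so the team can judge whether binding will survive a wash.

SPR responds to mass, and this Fab weighs about forty times as much as the peptide. Losing 1% of it would therefore hide about 40% of my maximum signal. Won't the blanks handle that? They will only cover spontaneous loss, and antigen binding itself can apparently release singly tagged Fab.

So I'll double reference, exclude binding to the reference, and look for sagging or negative tails that deepen with concentration. Without those, I can fit globally.

With them, a global 1:1 fit would probably exaggerate kd, making us reject a usable reagent. Instead I'll fit dissociation, timed from injection end, to R = A × exp(−kd × t) + offset, letting the offset fall below zero. I'll clip association before the sag and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives me ka, and KD is kd/ka.

This is an approximate fix for an unproven mechanism. I'll check that kd doesn't rise with concentration, then shift my windows and omit the top injection. If the numbers wander, I'll request biotin capture.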